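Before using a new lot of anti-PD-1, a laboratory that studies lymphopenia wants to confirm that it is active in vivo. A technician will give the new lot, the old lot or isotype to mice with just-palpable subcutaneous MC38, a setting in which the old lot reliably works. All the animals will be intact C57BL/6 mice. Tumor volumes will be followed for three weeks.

Which step matters most?

Randomize the mice and compare each lot's growth curves with isotype.

When would such small tumors mislead?

They can respond despite severe lymphopenia, obscuring host differences. Comparing hosts requires piloting sizes, including 100–200 mm³, since laboratories' results differ. If advanced tumors resist in controls, prior chemoradiotherapy can reveal a deficit, with conclusions limited to that setting.

Does that change this test?

No. Every mouse is intact, so there is no deficit to hide. Proceed as planned, and call the new lot active if it clearly slows growth.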